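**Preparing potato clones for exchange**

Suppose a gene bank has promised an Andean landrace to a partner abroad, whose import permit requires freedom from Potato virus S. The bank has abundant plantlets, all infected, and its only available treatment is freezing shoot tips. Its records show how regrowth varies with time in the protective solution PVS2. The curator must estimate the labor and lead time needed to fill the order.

The budget depends on accepting the loss of nearly every tip. It is tempting to cost the work at peak regrowth, but conditions that protect the meristem probably also protect infected cells beside it. Cutting the exposure short reduces recovery without curing the survivors, and so does moderate overexposure. Clean plants become a realistic prospect when exposure is so long that just 3–5% of frozen tips produce organized shoots. The soak must still be followed by freezing. The two stresses may act together, although this is unproven.

The curator should therefore fund a pilot of 120, 135 and 150 minutes at 22°C, then size the batch for the time that reaches this target. If y is the regrowth fraction multiplied by the clean fraction, a 95% chance of at least one clean plant takes ln(0.05)/ln(1−y) tips. Assuming 4% regrowth and a third clean gives about 225 dissections, plus a margin because the target is only weakly established.

Verification adds six months before multiplication, with RT-qPCR after three months of recovery and again after three under glass.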